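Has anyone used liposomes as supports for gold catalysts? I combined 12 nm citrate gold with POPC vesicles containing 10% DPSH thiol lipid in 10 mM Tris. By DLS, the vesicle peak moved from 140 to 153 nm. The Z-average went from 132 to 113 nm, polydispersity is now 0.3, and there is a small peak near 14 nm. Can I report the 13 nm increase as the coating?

No, the extra peak and lower Z-average suggest unbound gold, and fitted vesicle peaks can shift without binding. The phosphate in DPSH makes your support negative, repelling citrate particles before the thiols can react. Give it a positive charge first: try POPC, DOTAP and DPSH at 65:25:10 by mass, verifying the sign by zeta potential. Add 100 µL (3 mg/mL) to 220 µL of gold (1 mM in atoms) and stir for two hours. You want a higher Z-average with one narrow peak. Include thiol-free vesicles, as DOTAP alone can capture gold.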